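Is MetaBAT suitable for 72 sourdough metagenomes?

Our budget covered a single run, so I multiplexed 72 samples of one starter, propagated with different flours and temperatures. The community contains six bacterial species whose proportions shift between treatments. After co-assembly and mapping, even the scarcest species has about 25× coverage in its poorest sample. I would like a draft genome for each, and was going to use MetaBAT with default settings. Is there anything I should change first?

No, your plan is sound. The deciding detail is that your scarcest species still reaches 25× in its worst sample.

Heavy multiplexing can hurt when it pushes genomes down to one- or twofold coverage per library. Short contigs then collect only a handful of reads, and a coverage-based binner struggles to tell chance variation from real abundance differences. People in that position should consider a count-based binner, or sequence fewer samples more deeply. Your community is simple enough that one run left all 72 libraries deep.

So produce one sorted BAM file per sample, summarize them with jgi_summarize_bam_contig_depths, and pass the resulting table and your assembly to MetaBAT. Leave the BAM files unmerged, because the shifts with flour and temperature help distinguish your species.

Experience with binners varies from lab to lab, so verify your own output. Look for missing or duplicated single-copy genes, and compare each bin with reference genomes, which are plentiful for sourdough bacteria. Bear in mind that strains of one species may share a bin.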